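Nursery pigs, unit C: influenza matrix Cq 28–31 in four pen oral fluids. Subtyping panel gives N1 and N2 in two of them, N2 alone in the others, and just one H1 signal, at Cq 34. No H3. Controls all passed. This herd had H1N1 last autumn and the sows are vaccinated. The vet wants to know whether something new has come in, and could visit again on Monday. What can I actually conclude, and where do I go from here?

Influenza A is present, and N1 plus N2 suggests two viruses, possibly H1N1 and H1N2. N2 wasn't in autumn's result, but that doesn't prove recent introduction. H3 isn't excluded, since low load or primer mismatch could hide it, and pen fluids can't establish HA/NA pairings.

1. Ask the vet to collect 15–20 individual nasal swabs in viral transport medium on Monday, targeting newly feverish pigs across these pens. Check recent arrivals and the vaccine used. Killed sow vaccines won't cause these signals or reliably prevent nursery infection.
2. Send the strongest positives, ideally below Cq 25, for whole genome sequencing, comparing with autumn's virus and the vaccine strains.
3. If swabs are weak, try targeted HA/NA sequencing, preferably below Cq 30, or sample younger pigs. Request pooled HA primers, one short-amplicon pair per regional swine lineage, because universal cleavage-site primers can miss even strong swine positives, probably through mismatches.

Meanwhile, report "influenza A, N1 and N2 detected, subtypes unresolved, additional strain suspected".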